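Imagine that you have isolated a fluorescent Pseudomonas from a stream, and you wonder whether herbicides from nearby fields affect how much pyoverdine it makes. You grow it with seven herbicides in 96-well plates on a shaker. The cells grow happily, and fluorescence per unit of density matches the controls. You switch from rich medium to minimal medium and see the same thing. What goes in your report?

For now, write "no effect detected in microplates." You changed the broth but never the container. Wells can leave cells short of oxygen, and already dim controls may hide an inhibitor. We don't know how common that is across species, so test yours. Repeat all seven herbicides in conical flasks, one-tenth full, at about 180 rpm, beside matching plates. Give each vessel type its own solvent controls and at least three independent cultures. Divide treated fluorescence per density by the control value. Claim no substantial effect only when both confidence intervals exclude a meaningful change.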